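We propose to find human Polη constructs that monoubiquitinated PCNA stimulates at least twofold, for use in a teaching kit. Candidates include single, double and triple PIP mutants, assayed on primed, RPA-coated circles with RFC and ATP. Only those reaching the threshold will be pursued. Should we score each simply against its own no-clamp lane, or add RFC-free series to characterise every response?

Reviewer's comment: Some candidates lose their hold on a partner that still sits on their substrate, which can turn a helper into a hindrance. Indeed, Polη without any PIP box extends less with either clamp than without one, probably through obstruction of the primer end, and its UBZ cannot compensate. That misleads anyone who requires such a mutant to be unchanged or partly rescued.

Your decision makes no such requirement. An inhibited construct and an indifferent one both miss a twofold gain, and neither is being declared a bad preparation. Explaining a decrease could not change the shortlist.

Use the simple scoring. Divide the fraction extended with modified PCNA by the no-clamp fraction, and keep constructs whose replicate ratios reach two.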